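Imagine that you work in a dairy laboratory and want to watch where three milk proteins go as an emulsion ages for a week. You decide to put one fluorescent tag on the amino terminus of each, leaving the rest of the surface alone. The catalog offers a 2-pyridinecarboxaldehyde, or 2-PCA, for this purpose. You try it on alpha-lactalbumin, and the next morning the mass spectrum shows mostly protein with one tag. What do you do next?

You draw a grid, with proteins down the side and reagents across the top, because you have tested only one square. The reagent that labels nearly all of one protein may label half of another. Its close relative may fall off within days. And your spectrum has counted tags without locating them. Even a 2-PCA can stick for a long time somewhere other than the terminus or a lysine.

So put a few different 2-PCAs across the top, then a triazolecarbaldehyde, then perhaps an oxazoline and benzaldehyde with cyanoborohydride, bearing in mind that those two also modify lysines. Cross out proteins with blocked termini. Where the second residue is proline, cross out the 2-PCA and triazole squares.

Every remaining square becomes a small reaction containing 50 micromolar protein and 100 equivalents of reagent in phosphate at pH 7.5. Give it 23 hours at 37 degrees Celsius. Take one spectrum then, and another after 24 hours of dialysis at four degrees. Your yield is the one-tag signal divided by all the protein signals together, untagged included. Write down the multiply tagged share beside it, and circle any 2-PCA peak eighteen daltons above the dehydrated product as a warning.

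Now, suppose two tags remain after dialysis. Can you just purify the one-tag material? No, because its only tag may be the stray one. You must digest it and find the site by tandem mass spectrometry, or move to another square. We have too little evidence to say how often this happens, which is why you look.

Next, age the survivors for a week at storage and emulsion temperatures, dialyzing so that fallen tags cannot return. Loss is one minus the ratio of the current labeled fraction to the starting one. Your emulsion is rich in protein, so also test against 1,000 equivalents of a dipeptide.

The winner in each row keeps the most single tag in the right place at the end. Confirm it with your real dye, and settle on one column only if it passes in every row.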